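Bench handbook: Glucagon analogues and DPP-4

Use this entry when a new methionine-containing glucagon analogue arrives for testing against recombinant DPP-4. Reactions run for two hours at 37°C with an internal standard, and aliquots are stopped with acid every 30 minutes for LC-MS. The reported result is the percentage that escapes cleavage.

The customary readout follows only the starting mass, which makes oxidation look like digestion.

1. Scan the initial and final aliquots for oxygen additions, because oxidized, uncut analogue can approach half the total.
2. Monitor each form found, spaced 16/z apart at charge z, because the parent channel misses them.
3. Calculate R = (unmodified + all oxidized areas)/internal standard area, and report 100 × R(t)/R(0), since all these forms escaped cleavage.
4. Do this for every aliquot. Oxidation is hard to predict and may depend on the enzyme preparation, so a control lacking DPP-4 is an unreliable correction.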